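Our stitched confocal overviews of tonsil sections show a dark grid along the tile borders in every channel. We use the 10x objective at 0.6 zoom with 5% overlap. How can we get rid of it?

The grid is almost certainly vignetting. At 0.6 zoom you scan the dim outer edge of the objective's field, and 5% overlap leaves too little to blend it away.

1. Raise the zoom to 1.0, or 1.2 if the edges are still dark. This is the main fix, though you'll need roughly three times as many tiles or more. Reducing the pixels per tile to keep the same pixel size recovers some of the time.
2. Increase the overlap to 10 to 15% and turn on blending when stitching.
3. Correct any remaining shading with a flat-field reference. Image a uniform fluorescent slide or dye solution in each channel, using the same objective, zoom and pinhole, and apply the correction before stitching.

Test this on a 3 by 3 scan before running a whole tonsil. The uniform slide also helps with diagnosis: a centred bright patch is ordinary vignetting, whereas a strongly lopsided one suggests an alignment problem for your facility manager. If DAPI alone stays uneven, zoom in a little further, as the 405 nm line often falls off most.

Your existing overviews may be recoverable if you kept the individual tiles. Run each channel through the BaSiC plugin in Fiji, which estimates shading from the tiles themselves, then stitch again. Do this before measuring intensities, because blending alone only hides the seams.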